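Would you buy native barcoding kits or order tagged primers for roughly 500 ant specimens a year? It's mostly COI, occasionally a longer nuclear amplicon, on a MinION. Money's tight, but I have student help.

I'd order tagged primers. At 500 specimens a year they soon pay for themselves, because you pool straight after PCR and prepare one ligation library. Native barcoding adds end preparation and ligation costs for every specimen.

Buy 24 forward and 24 reverse COI primers with published 13-base tags designed for nanopore, such as those from Srivathsan and colleagues. That gives 576 combinations, enough for the year plus controls. Standard desalting is fine, and the stocks last for years. Test the untagged pair across your main genera before ordering.

Have students aliquot primer plates, with one reverse tag layout they always follow and a blank on each plate. HotSHOT extraction from a leg, or a whole small ant, keeps costs low and limits gut contamination. Pool equal volumes, bead-clean, prepare the library with Short Fragment Buffer, and aim for a few hundred reads per specimen. ONTbarcoder handles demultiplexing and consensus calling, and its translation check helps flag pseudogenes.

Flow cells and library reagents will be your main expense, so run only once or twice a year, washing the cell between uses.

For the occasional nuclear amplicon, use universal tails and a second, tagging PCR, or buy a few tagged pairs. Sanger is simpler for a handful of products under about 1 kb. Native barcoding only wins if you often change loci or sequence genomic DNA.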